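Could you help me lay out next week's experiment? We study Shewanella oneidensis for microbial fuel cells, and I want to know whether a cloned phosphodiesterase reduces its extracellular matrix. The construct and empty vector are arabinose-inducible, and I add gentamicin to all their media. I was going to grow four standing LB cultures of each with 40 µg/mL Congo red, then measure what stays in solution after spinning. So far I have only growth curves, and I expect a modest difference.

Make one change first: use gentamicin for the overnights, but keep it out of every assay tube. It can precipitate Congo red, so even a strain making little matrix could appear to bind plenty. Your modest difference might disappear, and a gentamicin-containing blank won't reliably recover it, since precipitation may differ when cells are present.

Beforehand, incubate and spin sterile dye broth alone, with arabinose, and with gentamicin. Red sediment or lower absorbance means interference. This is worth seeing yourself, as the gentamicin effect has only been described qualitatively.

On setup day, pellet the overnights, resuspend in plain LB, and inoculate dye broth plus arabinose at OD600 0.05. Incubate matching dye-free cultures (B) and sterile dye broth (C) beside your samples (S).

At harvest, disperse any pellicles and plate aliquots with and without gentamicin to check plasmid retention. Spin the rest for five minutes at 14,000 × g and read supernatant A490 against LB. Report 100 × [1 − (S − B)/C] as percent bound, adjusting for unequal biomass. If plasmid loss is heavy or uneven, shorten the run or integrate the construct.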